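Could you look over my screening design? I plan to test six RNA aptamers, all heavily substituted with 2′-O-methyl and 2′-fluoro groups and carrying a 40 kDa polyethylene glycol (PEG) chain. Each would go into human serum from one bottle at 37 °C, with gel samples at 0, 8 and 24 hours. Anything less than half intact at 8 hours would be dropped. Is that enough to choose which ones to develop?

Add at least three more human sera and sample much earlier before dropping anything. Half-lives for this chemistry span more than tenfold between mild and reactive sera, and PEG is no guarantee of protection. Your 8-hour rule can therefore keep or discard the same aptamer depending on the bottle.

Treat all the sera identically, without heat inactivation. Run duplicate tubes at 37 °C and withdraw samples at the start, at 15 minutes, and at 1, 4 and 24 hours. An empty 8-hour lane cannot distinguish a half-life of ten minutes from one of an hour. Quantify intact material on denaturing gels and estimate each half-life. Record survivors as "longer than 24 hours" and leave them unranked.

Put PEGylated pegaptanib through every serum too. It will tell you whether fast loss is specific to your molecules. As an eye injection, it sets no standard for survival in the bloodstream.

If the sera agree, go back to your single bottle. If they differ severalfold, keeping the panel may give you a sounder shortlist, so report each serum individually and check whether the rankings against pegaptanib hold before choosing.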